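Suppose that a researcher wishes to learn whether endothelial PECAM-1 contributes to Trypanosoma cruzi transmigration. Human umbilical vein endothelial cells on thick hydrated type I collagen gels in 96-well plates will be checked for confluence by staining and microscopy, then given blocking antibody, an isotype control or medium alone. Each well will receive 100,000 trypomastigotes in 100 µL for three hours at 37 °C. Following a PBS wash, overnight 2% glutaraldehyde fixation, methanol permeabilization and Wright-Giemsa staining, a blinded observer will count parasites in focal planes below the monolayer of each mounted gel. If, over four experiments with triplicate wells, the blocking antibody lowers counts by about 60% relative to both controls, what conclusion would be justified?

I first wonder whether a parasite below the monolayer has necessarily migrated there. Some might slip through gaps, but confluence has been checked, micron-sized organisms will not readily sink into a collagen network, and washing and focal-plane counting separate surface parasites from deeper ones. Any passive entry should also be similar in all three groups, where it would dilute the percentage inhibition. To create a 60% fall, passive entry would have to supply most of the control count, and the antibody would have to seal those gaps. An antibody against a junctional adhesion molecule would, if anything, be expected to loosen them, so I find that explanation unlikely.

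Next I consider whether the antibody could act by some other route. The isotype control covers general immunoglobulin effects, although it does not reproduce coating of the endothelial surface or cross-reaction with the parasite. Either would have to obstruct more than half of all crossings, and I have no particular reason to expect that from an established PECAM-1 blocker. A binding but non-blocking antibody, or endothelial knockdown, would strengthen the attribution without being needed to make this result interpretable.

I would conclude that endothelial PECAM-1 contributes substantially to trypomastigote transmigration in this culture model, with blockade reducing passage by about 60% over three hours. I would not infer that the parasite binds PECAM-1 directly, or which step of attachment and crossing is affected. The remaining 40% could reflect incomplete blockade, other routes or background, and relevance in an infected host would need separate testing.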